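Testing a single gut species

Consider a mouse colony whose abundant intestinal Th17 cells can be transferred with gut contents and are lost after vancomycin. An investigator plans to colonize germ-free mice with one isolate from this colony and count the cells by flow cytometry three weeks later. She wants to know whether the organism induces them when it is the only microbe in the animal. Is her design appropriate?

The words "only microbe" decide the matter. In a search for any isolate that can contribute, germ-free recipients may miss real hits, as happens with Bacteroides and mouse malaria, and antibiotic-treated mice from the affected colony can be the better start. Here, however, their surviving bacteria would defeat the purpose. Provided that the isolate colonizes, a negative result answers her question for these conditions, whatever its cause. She should proceed with germ-free mice, include vehicle controls, and verify that the isolate is present alone.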